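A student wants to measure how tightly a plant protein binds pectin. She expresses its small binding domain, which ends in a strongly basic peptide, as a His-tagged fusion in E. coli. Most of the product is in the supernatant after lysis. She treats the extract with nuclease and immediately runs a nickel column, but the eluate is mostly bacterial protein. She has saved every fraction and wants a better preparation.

**Where should she look for her protein?**

She should blot the flow-through and wash. Soluble cationic fusions often bind poorly, possibly because the tag is inaccessible, and nuclease may not fix that.

**What should she change?**

She should gently mix uncentrifuged lysate with 0.2% sarkosyl for 15–18 hours at room temperature, then clarify, load and elute with 0.2% sarkosyl in the imidazole buffer.

**Will the domain survive?**

Folding can be preserved, but evidence is limited. She should dialyze, then compare purity and pectin binding with an untreated preparation.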